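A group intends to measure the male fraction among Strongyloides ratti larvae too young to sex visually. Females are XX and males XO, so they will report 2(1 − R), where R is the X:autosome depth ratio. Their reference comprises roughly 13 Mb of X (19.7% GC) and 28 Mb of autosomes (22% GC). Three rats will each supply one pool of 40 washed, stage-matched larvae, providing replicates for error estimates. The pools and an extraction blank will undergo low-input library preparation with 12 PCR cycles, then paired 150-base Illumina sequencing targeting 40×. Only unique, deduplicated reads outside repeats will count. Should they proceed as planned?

With a male fraction m, the expected depth ratio is 1 − m/2, so your formula is right, provided X and autosomal DNA are recovered equally well per copy. It also doubles any error in R. If X is under-recovered by just five percent, an all-female pool reads as ten percent male.

Random read noise is negligible over 13 and 28 Mb at 40×. Excluding repeats and ambiguous reads handles much of the mapping problem, stage matching should keep the larvae's DNA contributions roughly comparable, and washing and the blank address contamination. Sampling 40 larvae gives a standard error of up to eight percentage points per pool, but that variation will at least appear among your replicates.

The difference in base composition is more troubling. A gap between 19.7% and 22% GC looks small, but both lie at the AT-rich extreme, where recovery through library preparation and PCR can fall steeply as GC drops. The X would be the one to lose out, which looks exactly like having more males, though some labs find this loss and others don't. A disadvantage of only one percent per cycle compounds to about eleven percent over twelve cycles, enough to turn a true male fraction of 20% into roughly 40%. I can't tell how large the bias will be with your kit, but nothing in the plan would reveal it. Deduplication cannot restore fragments that were never sequenced, the blank has no worm DNA to show the skew, and all three pools would share it, so they could agree closely on the wrong answer.

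I would not proceed with the raw ratio. Calculate R by comparing X and autosomal windows of matched GC content, at about the fragment length. Alongside the pools, prepare a known all-female sample, such as infective third-stage larvae, with the same DNA input and cycle number. If its corrected ratio is close to one, use the corrected pool ratios directly. If an offset remains, divide each pool's ratio by the female value before calculating 2(1 − R).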